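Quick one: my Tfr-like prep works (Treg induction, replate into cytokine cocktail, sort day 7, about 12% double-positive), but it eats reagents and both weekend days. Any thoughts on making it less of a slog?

If these are mouse cells, try dropping the replate and cocktail. TGF-β from activation induces both markers, while added IL-2 suppresses CXCR5 and IL-6 plus IL-21 erodes FoxP3.

Seed 40,000 naive cells per flat-bottom 96-plate well in 200 µl, on coated anti-CD3 and anti-CD28 (2 µg/ml each). Add only TGF-β (5 ng/ml), anti-IFN-γ and anti-IL-4 (10 µg/ml each), leaving IL-2 unblocked. Start Monday evening and sort Friday morning.

This can give around 40% double-positives, but may need titrating, so run it beside your usual prep and check FoxP3 staining and function. Judge by double-positive cells recovered, since percentages can hide a smaller harvest.

If you keep two stages, start a three-day induction on Friday, seeding lighter with generous medium, and replate Monday with only TGF-β and the antibodies. Check days 5 and 6 too. You could also freeze a large batch at day 3, comparing thawed with fresh cells once before committing.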